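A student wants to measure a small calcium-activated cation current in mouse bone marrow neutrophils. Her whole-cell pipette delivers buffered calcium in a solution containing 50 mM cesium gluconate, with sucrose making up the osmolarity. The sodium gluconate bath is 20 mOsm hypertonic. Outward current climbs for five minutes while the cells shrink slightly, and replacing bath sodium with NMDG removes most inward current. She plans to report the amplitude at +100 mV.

**1. Do these observations establish that the outward current is cationic?**

They do not. Dialysis activates LRRC8A anion channels even in shrinking neutrophils. Gluconate has roughly 0.16 times the permeability of chloride, and its entry registers as outward current. The NMDG result identifies only the inward component.

**2. What should she change?**

Above all, she should keep 100 µM NPPB in the bath, after checking that it spares her cation current. Perforated patch would avoid the anion current but could not deliver her calcium buffer. She should also replace the sucrose with salt until ionic strength, I = ½Σcz² for concentrations c and charges z, approaches 150 mM. Her dilute solution can enlarge the contaminant severalfold. Proton current can be suppressed with 100 µM free Zn²⁺, allowing for binding by gluconate.

**3. How can she tell whether the block is sufficient?**

Late in a pilot recording, she should switch the bath to chloride, keeping free divalents equal and correcting junction potentials. More outward current means that anion conductance remains. This check matters because the evidence for needing NPPB in gluconate is only qualitative.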